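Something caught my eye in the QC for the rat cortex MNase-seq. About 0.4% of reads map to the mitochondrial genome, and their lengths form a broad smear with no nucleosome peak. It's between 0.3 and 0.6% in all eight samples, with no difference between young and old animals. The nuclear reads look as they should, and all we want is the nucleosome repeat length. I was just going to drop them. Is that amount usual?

Yes, that amount is unremarkable, and dropping those reads is the right thing to do. Cortex is rich in mitochondria, and some usually carry through a nuclear prep. The fraction depends on how the nuclei were isolated, so 0.3 to 0.6% across all eight samples, with no age difference, suggests clean, consistent preps.

The smear is expected too. Mitochondrial DNA is packaged by TFAM rather than histones, so it has no reason to give a nucleosome peak.

From here, I'd do the following:

1. Keep the mitochondrial genome in the reference during alignment and remove its reads afterwards, so they aren't forced onto similar nuclear sequences. Check whether your reference calls it chrM or MT, since the wrong name can silently leave them in.

2. Keep properly paired autosomal reads with a mapping quality of at least 30, and select mononucleosome fragments of roughly 120 to 180 bp, using the same window throughout.

3. For each animal, plot the distribution of distances between fragment midpoints out to 1 to 2 kb. Regress peak position on peak number, and the slope is your repeat length. NRLcalc can help with the fit, and using the same peaks in every sample keeps the estimates comparable.

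4. Compare young and old with the animal as the replicate. Check that the mononucleosome peak sizes are similar between groups, since digestion extent can shift the apparent repeat length a little.

If you do find an age difference, bear in mind that cortical neurons have a shorter repeat than glia, so a change in cell proportions could contribute. For the methods, one sentence giving the mitochondrial percentage and saying those reads were excluded is enough.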